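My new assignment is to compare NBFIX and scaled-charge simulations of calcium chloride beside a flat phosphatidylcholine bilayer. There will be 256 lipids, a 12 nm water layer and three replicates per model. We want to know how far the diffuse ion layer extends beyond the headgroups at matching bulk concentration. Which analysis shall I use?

I'd normally use density profiles, though they sort things only by where they are. That causes trouble if mere proximity gets reported as attachment. On this lipid, NBFIX can lose many direct calcium contacts while keeping hydrated ions at the same depth, so a binding comparison needs per-lipid counts within 0.325 nm of phosphate or carbonyl oxygens.

But I'm being asked about the diffuse layer. Water-separated ions are the very population I want, and a contact count would discard them. Their distribution with distance is exactly what a profile measures.

I'll centre the bilayer, average calcium and chloride densities along the normal, and compare how they approach their bulk values in the two models.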